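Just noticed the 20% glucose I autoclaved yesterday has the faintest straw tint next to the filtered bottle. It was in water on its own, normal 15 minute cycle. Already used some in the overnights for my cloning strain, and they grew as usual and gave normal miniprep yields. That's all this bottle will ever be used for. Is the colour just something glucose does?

Yes, glucose does that. A tiny fraction breaks down in the autoclave into caramel-type products, and it takes very little to give a 20% solution a faint straw tint, especially beside a filtered bottle. The glucose concentration is essentially unchanged, and your normal growth and miniprep yields show that it's fine for the job.

Keep using the bottle. If you'd like the next one paler, take it out as soon as the cycle has safely finished, since sitting hot deepens the colour.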